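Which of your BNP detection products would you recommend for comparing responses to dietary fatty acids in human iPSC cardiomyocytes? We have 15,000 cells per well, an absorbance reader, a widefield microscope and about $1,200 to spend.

I don't sell products, but I'd recommend a colorimetric human NT-proBNP sandwich ELISA validated for culture supernatant. It suits your reader, and NT-proBNP is more stable than BNP. Compare Abcam, R&D Systems and Thermo Fisher, looking for sensitivity in the tens of pg/mL or better.

I'd divide the budget roughly as follows, subject to quotes:

- Allow $900 for one or two precoated plates, or an antibody pair with reagents if you need more wells.
- Keep $300 for endothelin-1, fatty-acid-free BSA and Hoechst.

Start with 100 µL of medium per well, collect after 24 to 48 hours, spin, and freeze aliquots at −80°C. Use a few strips to test vehicle and 10 nM endothelin-1 samples neat, 1:5 and 1:25 before committing the rest. One plate holds about 40 samples in duplicate, so plan space for three independent platings.

Match BSA and solvent across treatments, check whether your medium supplement already contains fatty acids, and confirm recovery of spiked standard in fatty acid medium. Normalize to nuclear counts and report cell loss too, since palmitate toxicity can look like reduced secretion.

If secretion is too low or you have many conditions, proBNP immunostaining on your widefield is a cheaper alternative per well. Add brefeldin A for the last three hours to retain the peptide, after collecting any ELISA medium. Staining can miss moderate responses even when endothelin works, so freeze sister-well lysates at 24 hours and check NPPA and NPPB on a borrowed qPCR machine before calling a fatty acid inactive.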